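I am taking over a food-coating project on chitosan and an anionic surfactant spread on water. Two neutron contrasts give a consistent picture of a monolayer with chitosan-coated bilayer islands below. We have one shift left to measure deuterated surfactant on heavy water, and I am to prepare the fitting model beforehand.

I shouldn't lock in the island coverage. Changing isotopes can take it from roughly two-fifths to undetectable in some films, despite agreement between other contrasts. For chitosan, neither direction nor size is established, so my model must check.

I'll keep one monolayer with its bound chitosan, plus common island thicknesses. Each contrast gets separate fractions for island surfactant and island chitosan, simulated from zero to beyond our estimate. Both must be free to vanish, since the new contrast mainly sees the polymer. If separate fractions don't clearly improve the fit, I'll reunite them.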